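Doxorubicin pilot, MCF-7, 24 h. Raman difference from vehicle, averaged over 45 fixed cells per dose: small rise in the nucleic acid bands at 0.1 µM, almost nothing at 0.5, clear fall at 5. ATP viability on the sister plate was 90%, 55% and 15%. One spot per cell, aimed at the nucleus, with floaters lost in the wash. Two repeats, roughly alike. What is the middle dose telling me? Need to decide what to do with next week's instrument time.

Most likely 0.5 µM is a mixture of responses that cancel in the average. With ATP at 55%, the drug is clearly acting. Arrest in G2 could raise the nucleic acid signal while dying cells lower it, though that is still a hypothesis.

1. Before using the instrument, plot the band near 785 cm⁻¹ cell by cell for each repeat. Two groups or a wider spread than vehicle would support cancellation, so report the fraction in each state.

2. If the distribution resembles vehicle, suspect survivor selection, since the wash removes the worst affected cells. Count the floaters, then spin them down, fix and measure them separately.

3. If vehicle is also broad, single spots may be hitting or missing nucleoli. Average about five per nucleus.

I'd spend next week on vehicle, 0.1, 0.25, 0.5, 1 and 5 µM at 24 hours, with several spots per nucleus and floaters retained. If time is tight, prioritise vehicle and 0.5, with about 100 cells each. Record positions and stain with DAPI afterwards to match spectra to nuclear state.

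Run cell counts, DNA content and annexin V on the sister plate, choosing dyes clear of doxorubicin's fluorescence, because ATP can't separate arrest from death. If the cells prove uniformly intermediate, follow with a time course at 0.5.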